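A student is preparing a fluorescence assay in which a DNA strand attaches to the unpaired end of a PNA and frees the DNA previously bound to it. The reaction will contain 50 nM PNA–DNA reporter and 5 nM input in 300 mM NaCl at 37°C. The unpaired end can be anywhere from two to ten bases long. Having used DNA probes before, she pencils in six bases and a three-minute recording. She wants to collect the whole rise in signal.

Fluorescence develops when the input binds the overhang, or toehold, and replaces the resident DNA base by base.

**1. Which toehold should she choose?**

She should choose ten bases. All-DNA displacement levels off near six bases and 10⁶ M⁻¹s⁻¹, but with PNA the rate keeps rising through ten and only approaches 10⁵ M⁻¹s⁻¹. Tight binding does not guarantee speed, probably because the input must break strong PNA–DNA pairs and warmth weakens its initial hold. Each omitted base costs up to about twofold.

**2. How long should she record?**

With reporter concentration R in excess, the time to 90% signal is 2.3/(kR). This gives eight minutes at an optimistic 10⁵ M⁻¹s⁻¹ and 26 minutes at 3 × 10⁴ M⁻¹s⁻¹. She should read every 15–30 seconds for at least an hour, since three minutes would miss most of the rise.

**3. How can she check those estimates?**

They come from one sequence family, so she should establish the endpoint independently, fit F(t) = F₀ + A[1 − exp(−k_obs·t)], and calculate k = k_obs/R. Doubling R should double k_obs.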